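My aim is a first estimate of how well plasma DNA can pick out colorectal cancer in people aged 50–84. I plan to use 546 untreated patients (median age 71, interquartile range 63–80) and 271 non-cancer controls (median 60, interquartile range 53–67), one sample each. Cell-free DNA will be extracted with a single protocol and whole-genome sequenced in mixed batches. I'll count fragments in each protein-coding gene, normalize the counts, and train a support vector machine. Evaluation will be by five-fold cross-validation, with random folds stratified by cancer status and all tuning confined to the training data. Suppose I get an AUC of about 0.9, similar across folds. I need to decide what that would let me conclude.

Let's list what separates our groups besides cancer. Extraction is shared and sequencing batches are mixed, so laboratory errors should largely cancel, and tuning never sees the test data. Age doesn't cancel, because the patients are 11 years older in every fold, and ageing can alter the blood cell populations that supply plasma DNA.

We can size that. The interquartile ranges imply standard deviations of roughly 10–13 years, so the groups sit about 0.95 standard deviations apart. Knowing everyone's exact age would give an AUC of roughly 0.75. An AUC of 0.9 needs a separation of about 1.8. If we treat age and cancer as independent, roughly normal signals, their separations add in squares, and removing age leaves about 1.5, or an AUC near 0.86. That already assumes the classifier reads age perfectly. Normalized gene fragment counts are probably a poor clock, so the likely inflation is smaller, perhaps a point or two.

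The other difference could arise before extraction. If patients and controls had different collection tubes or delays before spinning, leukocyte DNA could distinguish them, and mixed sequencing batches wouldn't fix it. It would take a systematic difference in handling, and nothing we have here indicates one, so we should confirm it from the collection records without assuming it explains the result.

We can take about 0.9 as a reasonable first estimate that plasma DNA discriminates well between untreated colorectal cancer and these controls. Age may flatter it slightly but is very unlikely to account for it. We should report an age-matched AUC within ages 50–84 alongside it, expecting a value in the high 0.8s or close to 0.9. That would justify prospective validation, which we need before claiming screening accuracy, since diagnosed cancers are usually easier to detect than those in people without symptoms.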